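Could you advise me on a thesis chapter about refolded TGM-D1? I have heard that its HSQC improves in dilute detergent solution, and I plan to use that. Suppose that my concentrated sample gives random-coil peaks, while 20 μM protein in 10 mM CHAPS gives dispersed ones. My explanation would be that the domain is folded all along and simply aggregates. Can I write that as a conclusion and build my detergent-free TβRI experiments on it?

You can offer it as the likely explanation, but you cannot state it as a conclusion. TGM-D1 does go from mostly random-coil peaks to many dispersed ones, in roughly the expected number, at 20 μM in 10 mM CHAPS. Aggregation would account for that, because slow tumbling hides rigid residues. So would a marginal fold that CHAPS stabilizes. Report both changes together, since neither has been shown to suffice.

Before depending on a fold in plain buffer, split a 20 μM sample, add 10 mM CHAPS to one half, and give both the same long acquisition. If only that half is dispersed, limit your folding claim to CHAPS.

Your binding experiment is worthwhile either way. Labeled TGM-D1 in CHAPS shows no significant response to TβRI, whereas unlabeled TGM-D1 without detergent weakens or erases most backbone peaks of labeled TβRI. Describe that as signal loss, because specific binding to an aggregate is unproven and nonspecific sticking could look the same.

Keep the construct, and add 1.2 equivalents of it, unlabeled, to ¹⁵N-TβRI without CHAPS, measuring intensities and shifts alongside a TGM-D3 control.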